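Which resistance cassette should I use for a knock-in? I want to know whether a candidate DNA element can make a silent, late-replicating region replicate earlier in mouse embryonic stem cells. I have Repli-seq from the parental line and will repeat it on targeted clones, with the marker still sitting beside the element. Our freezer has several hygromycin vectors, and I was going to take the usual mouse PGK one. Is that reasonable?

Best answer: Take one with human PGK, and confirm the species by sequencing. Mouse PGK can make a late domain replicate earlier even when it drives only a short marker, which could mimic or mask your element's effect. Human PGK gives resistance and leaves timing alone at nearly all sites, provided its transcript stays short. End the marker with a polyA signal and avoid aiming it into a long gene. The direct comparison of these promoters rests on one locus, so check that the cassette alone causes no advance at yours.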